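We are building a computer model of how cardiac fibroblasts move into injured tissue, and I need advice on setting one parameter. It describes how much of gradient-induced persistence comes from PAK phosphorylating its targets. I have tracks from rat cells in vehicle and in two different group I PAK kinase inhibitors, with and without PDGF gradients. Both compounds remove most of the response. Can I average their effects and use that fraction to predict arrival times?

That average could overstate the catalytic contribution and bias every prediction. Inhibited PAK appears to build up as a scaffold in fibroblasts, generating surplus PI3K activity that competes with the cue. Both compounds would carry that bias, so averaging cannot cancel it.

The mechanism is unproven and the literature is divided. See whether your cells show it by comparing phospho-AKT/total AKT, cortactin rings and spreading against vehicle.

Whatever you find, collect new tracks, with and without gradients, an hour after adding vehicle (V), PAK inhibitor (K), 10 µM LY294002 (L) or both (B). Make sure B keeps PAK off and eliminates any surplus signalling. For each treatment, define G as the gradient's increase in displacement/path length, using equal time windows.

Your proposed fraction is 1 − G(K)/G(V). Compare it with 1 − G(B)/G(L), the fraction lost when PI3K is held down. If the second is much smaller, use it as a provisional estimate for that condition and model the drug's PI3K effect separately. If G(L) is near zero, this experiment cannot supply your parameter.

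Arrival times also depend on speed and alignment, so fit those independently.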